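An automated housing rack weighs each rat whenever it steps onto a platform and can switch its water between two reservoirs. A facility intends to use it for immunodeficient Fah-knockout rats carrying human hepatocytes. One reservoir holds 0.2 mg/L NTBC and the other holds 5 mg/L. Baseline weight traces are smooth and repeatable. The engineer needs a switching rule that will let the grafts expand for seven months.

Program the valves by elapsed time: 7 days at 0.2 mg/L, then 4 days at 5 mg/L, starting a week before transplantation.

To see why, consider how the readings arise. Low NTBC lets toxic tyrosine metabolites damage host hepatocytes. Let T be the time until that damage becomes irreversible, and W the time until weight crosses a threshold. A weight trigger is safe only if W < T in every cycle. Weight also reflects feeding, growth and fluid balance, and in rats it follows liver injury unreliably. More precise weighing therefore cannot guarantee W < T. Nor does the reduced dose remove the deadline, since uninterrupted exposure typically kills in about three weeks.

A fixed duration D requires only D < T, which can be checked beforehand. In small untransplanted groups, choose the longest D tolerated repeatedly, judging by survival, liver enzymes and fibrosis. Seven days is workable, whereas at nine you should expect about half to die.

Let weight alarms and clinical signs shorten D, but never lengthen it. Local calibration matters because the evidence is thin, and weight-triggered switching at this dose is untested.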